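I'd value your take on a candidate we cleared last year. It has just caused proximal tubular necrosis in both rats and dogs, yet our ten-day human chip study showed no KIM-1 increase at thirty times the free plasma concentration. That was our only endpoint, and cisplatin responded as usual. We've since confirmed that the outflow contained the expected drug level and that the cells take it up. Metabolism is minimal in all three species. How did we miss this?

Most likely the chip was injured and KIM-1 didn't report it. Release needs both expression and active shedding, so cells can die while it stays flat. Cisplatin only shows that the marker responds to cisplatin. I'd check, in order:

1. The cells died without releasing KIM-1, or the drug blocked its synthesis or shedding. Repeat the full ten days in chips, with live and dead cell counts at every dose, ATP and early LDH. Add a cisplatin co-treatment to reveal suppression.
2. The drug masked the ELISA. Spike KIM-1 into drug-containing outflow, and change assay if recovery is poor.
3. The chip was unharmed because glycolytic cells tolerate mitochondrial toxicants, or tubular exposure is higher in vivo. Try galactose medium and match urine and kidney concentrations.

If it stays clean, compare rat, dog and human cells before claiming a species difference. Meanwhile, treat the risk as human-relevant and revisit other compounds cleared on KIM-1 alone. They may be fine, but that takes direct viability measurements and confirmed exposure to establish.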